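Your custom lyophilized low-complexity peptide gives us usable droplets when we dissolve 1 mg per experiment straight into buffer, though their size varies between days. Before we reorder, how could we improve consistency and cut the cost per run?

Make one concentrated stock and start each run from a single-use aliquot. Dissolving powder straight into buffer lets droplets form while it is still dissolving, so small differences in weighing and mixing change their size.

- Dissolve a trial portion at 10 to 20 times the working concentration in water. If it stays cloudy, try DMSO, keeping the final level around 1 to 2% and avoiding it with cysteine or methionine.
- Spin for 10 minutes at about 16,000 g, measure the concentration (A280 if there is tyrosine or tryptophan), and freeze in low-binding tubes at −80 °C.
- Trigger droplets by diluting into buffer. Check the final pH once, since residual TFA can lower it.
- Fix the temperature, mixing and time to imaging, because droplets keep growing.

The main saving comes from smaller samples. Imaging needs only 5 to 10 µL in a sealed, passivated chamber, so at 2 mg/mL, for example, 1 mg covers up to 50 runs of 10 µL.

Also try half and a quarter of your usual concentration at the same pH. Some sticky sequences stall as small droplets when concentrated, so less peptide may work as well or better. Judge by droplet size and fusion, since cloudiness can mislead.

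Compare aliquots on three days before reordering. Then request a single lot with net peptide content measured, adding exchange to acetate or chloride if the pH shifted. If stocks store poorly, ask for small, pre-aliquoted lyophilized vials instead.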